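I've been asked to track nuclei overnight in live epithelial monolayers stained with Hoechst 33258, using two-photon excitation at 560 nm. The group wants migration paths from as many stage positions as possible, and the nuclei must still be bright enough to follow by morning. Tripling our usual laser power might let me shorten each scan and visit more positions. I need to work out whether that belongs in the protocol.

Fixed, antifade-mounted DAPI at 590 nm fades 3–9 times faster on tripling within 2.5–10.5 mW, not the cubic 27. For live cells I can assume neither figure, and Hoechst 33258 at 560 nm gains less signal from extra power.

So I'll compare at equal photons, fading three fresh fields per power with constant gain and no clipping. I'll plot fraction remaining against cumulative background-subtracted counts, divided by each nucleus's brightness in a common low-power first frame. I'll raise the power only if it bleaches no more and the cells keep their structure and normal movement. Until then, my usual setting stays.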